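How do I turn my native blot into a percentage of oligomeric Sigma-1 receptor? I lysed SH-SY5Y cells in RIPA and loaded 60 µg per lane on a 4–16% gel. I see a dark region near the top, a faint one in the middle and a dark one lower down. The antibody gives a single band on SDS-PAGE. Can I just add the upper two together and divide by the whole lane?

Most people would add those two regions, but your top one is probably non-specific. Heavily loaded RIPA lysate can give a strong high band even in cells lacking the receptor. A clean denaturing blot cannot exclude this, because native gels present different epitopes and complexes. If that background equals your specific signal, a true 10% oligomer fraction reads as 55%.

Run wild-type and knockout lysates together on a native gel at about 25 and 60 µg, and keep only regions that vanish in the knockout. Expect the top to weaken at the lighter load, although fading alone proves nothing. Also give intact cells 2 µM BD-1047 for three hours. This antagonist should move signal from the bottom to the middle.

If the controls agree, report 100 × O/(O+P), where O is the middle (oligomer) intensity and P is the lower (protomer) intensity in the same lane. Leave the top out entirely. These assignments rest on one cell line, antibody and buffer system, so they remain provisional until you have checked yours.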